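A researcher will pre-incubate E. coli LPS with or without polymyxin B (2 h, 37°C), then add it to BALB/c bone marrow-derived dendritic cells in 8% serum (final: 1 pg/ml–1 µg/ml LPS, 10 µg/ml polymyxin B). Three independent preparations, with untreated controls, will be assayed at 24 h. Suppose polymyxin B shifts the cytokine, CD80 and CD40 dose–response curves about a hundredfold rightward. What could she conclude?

Polymyxin B binds lipid A and reduces the LPS available to activate TLR4. A hundredfold rightward shift means that about a hundred times more LPS is needed for the same response, as expected if roughly 1% of its activity remains. The question is whether a direct effect on the cells could imitate or distort this.

Toxicity could reduce cytokine output, but 10 µg/ml, roughly 8 µM, is a customary culture concentration and is generally well tolerated in serum. Killing would also mainly lower the maximum response. It would hardly move secreted cytokines and per-cell CD80 and CD40 by the same factor along the dose axis. Recovery of the usual plateau at high LPS would further show that the cells remain competent.

Direct maturation by polymyxin B is possible, particularly at higher concentrations, but it would raise the baseline and tend to make neutralisation look worse. The series already contains a close approximation to a drug-only control, because 1 pg/ml LPS with polymyxin B should be essentially inactive. Agreement between those wells and untreated cells would exclude appreciable maturation. Neither direct effect is a plausible source of a hundredfold shift.

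She can conclude that polymyxin B reduces the potency of this E. coli LPS about a hundredfold, corresponding to roughly 99% neutralisation over the responsive range under these conditions. The protection is substantial but can be overcome: 100 ng/ml with polymyxin B should act like about 1 ng/ml alone, which is ordinarily enough to activate dendritic cells. Polymyxin B will therefore silence contamination only up to about a hundred times the normal activation threshold, and a sample that remains active in its presence is not thereby shown to act independently of LPS.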